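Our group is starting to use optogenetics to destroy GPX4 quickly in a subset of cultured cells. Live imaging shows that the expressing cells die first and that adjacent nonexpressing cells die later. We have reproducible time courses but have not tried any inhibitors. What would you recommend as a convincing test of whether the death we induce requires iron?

Build the test around a chelator that penetrates cells, and judge it on the expressing cells alone. The customary choice, deferoxamine, enters slowly by endocytosis. With such an abrupt trigger, it can protect bystanders while expressing cells die on schedule, and adding it hours earlier is no dependable remedy.

Instead, give 100 µM 2,2′-bipyridyl from roughly 30–60 minutes before illumination onward, against a matched 0.1% DMSO control. Record which cells express the construct before its tag degrades. Draw one cumulative death curve for them and another for bystanders, then compare areas across treatments. Rescue of expressing cells is your evidence for an iron requirement.

Bipyridyl also chelates other metals, so back this up with 3–5 µM ferrostatin-1, added before light. Establish that bipyridyl alone is tolerated and still permits GPX4 destruction, and assess light damage using a construct without the degron.

Finally, include 100 µM deferoxamine as its own condition. This asks whether spread needs extracellular iron and, because experience across labs is inconsistent, shows whether the two chelators differ in your hands.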